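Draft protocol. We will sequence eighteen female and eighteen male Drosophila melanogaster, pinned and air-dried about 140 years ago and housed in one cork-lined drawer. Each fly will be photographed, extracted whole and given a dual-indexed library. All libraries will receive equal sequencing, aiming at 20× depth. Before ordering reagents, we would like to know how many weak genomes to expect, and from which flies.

Comments. These specimens differ in size, and all were preserved by being left to lose water. Decay continues until tissue is dry, so a bulkier body may suffer more of it, and later years in a common drawer repair nothing.

The bulkier bodies here are the females, about 1.8 mg alive against 1 mg for males. A forecast based on starting tissue would therefore risk saving the spare reads for the wrong flies.

Preservation appears to count for more than mass in such material. Expect most males to give good genomes, and the weak ones to be mainly female. Drying speed is only a proposed explanation, and other labs report mixed results, so test the forecast as you go.

1. Budget for six to nine weak females and, as a precaution, two weak males.
2. Sequence shallowly first, and compare autosomal insert length, mapped fraction and duplication between the sexes.
3. Hold most of the reserve for females unless that comparison disagrees.
4. After the full run, top up genomes below 10× depth or 80% breadth that still have unique molecules.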